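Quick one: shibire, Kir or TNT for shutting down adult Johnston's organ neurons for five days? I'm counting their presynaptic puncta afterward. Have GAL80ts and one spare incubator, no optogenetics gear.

I'd use Kir2.1 with GAL80ts. Some Johnston's organ neurons signal through gap junctions, which TNT and shibire leave working. Both also disrupt vesicle traffic in the terminals you're counting, and prolonged TNT can make sensory axons degenerate. TNT is better only if you specifically want to block chemical release, and shibire for blocks lasting minutes to hours.

Raise flies at 18°C, then shift young adults to 29°C for six days, allowing one for induction. Shift controls alongside, ideally expressing nonconducting Kir, and confirm silencing with sound-evoked antennal nerve recordings if you can.

The usual Kir is GFP-tagged, so count with a red marker such as Brp-short-mStrawberry. Check for axon beading at days three and six, since even Kir could cost you puncta through degeneration.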